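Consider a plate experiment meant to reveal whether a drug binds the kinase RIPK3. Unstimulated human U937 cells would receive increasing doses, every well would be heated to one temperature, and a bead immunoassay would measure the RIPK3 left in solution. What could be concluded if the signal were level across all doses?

Signal tracks soluble protein, so the dose effect is proportional to f(drug) − f(vehicle), where f is the fraction surviving heat. Zero excludes binding only if binding measurably changes f. In western blots of heated, unstimulated U937 cells, the genuine RIPK3 binder GSK′872 gives no detectable change. Should beads behave likewise, binders would look inert.

You therefore need a measurement in which GSK′872 responds. Melt purified human RIPK3 kinase domain with SYPRO Orange dye, comparing a drug titration against vehicle and 30 µM GSK′872. Confirm by measuring kinase inhibition, and judge binding outside cells from those two results.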